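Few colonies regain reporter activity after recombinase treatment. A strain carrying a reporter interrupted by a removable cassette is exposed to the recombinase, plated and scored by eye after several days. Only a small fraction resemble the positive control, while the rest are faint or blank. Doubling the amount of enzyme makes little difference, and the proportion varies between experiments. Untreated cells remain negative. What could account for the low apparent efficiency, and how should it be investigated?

My best bet is that the recombinase reaches, or is active in, only some cells, and that much of the excision happens after plating. That would give a few uniformly bright colonies, faint ones containing a mixture of cells, and many blanks. The lack of response to extra enzyme suggests that uptake, exposure time or cell state is limiting, which would also explain the variation between experiments.

The quickest test is to pick about eight colonies each from the bright, faint and blank classes and run PCR with primers flanking the cassette, using untreated cells as a control. Add a separate reaction across a cassette junction, because the short excised product amplifies preferentially and can hide unexcised copies. Restreak the same colonies, and test for loss of the cassette's marker if it has one.

If blanks are unexcised and faint colonies give both products and resolve into bright and blank on restreaking, improve the treatment. Use cultures at a consistent exponential growth stage, try a time course of exposure, and allow a few generations of recovery before plating. If the recombinase is expressed from a plasmid, select for it during induction and remove any repressor of its promoter. Persistent mixed genotypes after purification suggest multiple reporter copies, in which case use a single-copy strain.

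If faint or blank colonies are fully excised, you are underestimating recombination. Sequence the product, because the remaining recombination site can shift the reading frame, introduce an upstream start codon or form a hairpin that reduces translation. Moving the site would fix that, although a scar alone should affect all excised colonies similarly. In a filamentous fungus, loxP in a short intron can also weaken expression despite intact splice signals, and about 7 bp upstream of the start codon may be safer if it adds no ATG. This doesn't hold everywhere, so compare excised clones with a scarless reporter before and after moving it. The fairest positive control for scoring excision is a sequenced, excised clone of the same strain.

Colony size and age also distort scoring by eye, so measure reporter activity at a fixed time, by flow cytometry if it is fluorescent. If you only need a working strain, purify and verify a bright colony, or counterselect against the cassette if possible.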